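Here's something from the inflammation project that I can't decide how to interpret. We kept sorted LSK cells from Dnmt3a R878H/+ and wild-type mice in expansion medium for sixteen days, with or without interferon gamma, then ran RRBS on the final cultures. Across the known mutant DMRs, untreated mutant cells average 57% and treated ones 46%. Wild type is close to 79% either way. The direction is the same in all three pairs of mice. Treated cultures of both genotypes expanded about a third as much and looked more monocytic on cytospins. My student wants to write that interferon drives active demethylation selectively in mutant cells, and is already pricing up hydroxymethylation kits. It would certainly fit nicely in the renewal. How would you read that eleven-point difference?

My best bet is that the untreated cells gained methylation and the treated ones gained less. R878H/+ cells retain some DNMT3A activity and can partly remethylate these regions in cytokine culture, probably because it keeps DNMT3A high. Interferon might blunt that by curbing expansion or driving differentiation, while wild type has little to regain. Endpoints alone can't tell you, so first measure day-zero DNA or freshly sorted mutant LSK cells. A start at or below 46% points to reduced gain, whereas one near 57% means methylation fell.

Next comes a change in which cells are in the dish. Interferon could have favoured monocytic cells or subclones that are particularly hypomethylated in the mutant. Flat wild-type values don't exclude that, since these regions may stay methylated in every wild-type subset.

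Then there's passive loss during division, which weakened DNMT3A repairs poorly. Lower expansion doesn't rule this out, because it may reflect more death. Active demethylation is possible, but bulk hydroxymethylation would have the same composition problem, so I'd hold off on the kits.

Check your RRBS for shifts at myeloid differentiation regions. Then repeat the cultures, sort matched Kit-positive progenitor and monocytic fractions, and measure the DMRs in each. If the gap disappears within fractions, composition explains it. If methylation really fell, treat division-dye-labelled LSK cells for 24 to 72 hours and compare them by division number, keeping a starting sample. Loss in undivided cells with good viability would justify oxidative bisulfite sequencing and a TET2 perturbation, whereas loss that tracks divisions favours a passive route.

For the renewal, you can say that interferon gamma exposure was associated with lower DMR methylation than in untreated mutant cultures, alongside altered growth and differentiation, and make the mechanism an aim.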